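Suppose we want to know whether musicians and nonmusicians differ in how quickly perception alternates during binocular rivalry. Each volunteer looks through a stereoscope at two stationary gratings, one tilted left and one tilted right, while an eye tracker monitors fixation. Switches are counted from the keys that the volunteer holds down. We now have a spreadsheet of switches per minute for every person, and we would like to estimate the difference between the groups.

First ask where the counts came from. When software infers switches from optokinetic nystagmus, false alarms and misses can make slow switchers look faster and fast switchers look slower, so the group gap is probably understated and needs calibration. Our counts, however, came from the keys. The tracker only watched fixation, and there is no eye movement detector to correct. So go ahead as usual. Take one rate per person, subtract the group means, and give a Welch confidence interval for the difference in reported switch rate.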